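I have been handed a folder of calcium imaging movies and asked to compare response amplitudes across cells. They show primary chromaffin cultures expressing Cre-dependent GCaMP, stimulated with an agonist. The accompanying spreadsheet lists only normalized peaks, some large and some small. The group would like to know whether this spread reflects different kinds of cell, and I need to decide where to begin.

I need the raw baselines, because the spreadsheet hides how bright each cell was. F0 includes autofluorescence A alongside indicator signal G, making the observed ratio 1 + (R − 1) × G/(G + A) for a real fold change R. A barely labeled cell could look severalfold weaker with identical calcium.

So I will confirm that settings match, subtract background and plot peaks against F0. Then I will compare time to peak, half-width, noise and bleaching. If the small responses come from faint, noisy, fading cells with unchanged kinetics, I will suspect expression. Bright cells would send me toward resting calcium, and equal baselines or different kinetics toward other physiology.

I should ask which driver they used. TH-Cre can be patchy even with a Rosa26 reporter, and Sox10-Cre might serve better once checked across animals.

Since this explanation is not firmly established, I want GFP and tyrosine hydroxylase staining, plus reporter-negative cells to estimate A. Meanwhile, I will keep counts, amplitudes and kinetics separate by basal brightness, without calling the groups cell types.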